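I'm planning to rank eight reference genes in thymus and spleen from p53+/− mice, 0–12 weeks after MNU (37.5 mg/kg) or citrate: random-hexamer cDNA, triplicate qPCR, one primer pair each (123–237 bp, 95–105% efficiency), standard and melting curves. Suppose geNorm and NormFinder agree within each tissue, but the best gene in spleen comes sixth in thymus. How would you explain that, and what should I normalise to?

A reference gene's stability depends on which cells are present and what happens to them. The thymus consists mostly of developing T cells, and after MNU it can undergo depletion, regrowth and, in p53+/− mice, early lymphoma development. The spleen has a different mixture of mature lymphocytes and red pulp cells, and responds differently. A gene tied to growth or metabolism can easily hold steady in one organ and drift in the other.

One risk is that the rankings reward genes that move together, since geNorm favours co-regulated pairs. NormFinder is less vulnerable to this, so their agreement is reassuring. Misleading both would require much of your panel to drift in parallel, which is unlikely to explain the result if the candidates span different functions.

Another is that RNA degradation, particularly in spleen, could penalise some amplicons. With random hexamers and products of only 123–237 bp, it would have to be severe and uneven to reorder the genes substantially, and a routine integrity check would reveal that. The same efficient primers are used in both tissues, so assay performance is also a poor explanation.

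I would read this as ordinary tissue-specific stability. Look at the stability values as well as the ranks, because sixth among eight closely matched genes may still be perfectly usable. Normalise each tissue to the geometric mean of its own best two genes, preferably from different pathways, adding a third if geNorm's V2/3 exceeds the customary 0.15. Then express MNU effects against time-matched citrate controls within that tissue. You would need a shared reference set, validated across both organs, only to compare expression levels directly between thymus and spleen.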